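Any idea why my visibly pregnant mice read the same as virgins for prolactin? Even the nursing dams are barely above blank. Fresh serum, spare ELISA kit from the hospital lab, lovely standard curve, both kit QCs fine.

Your hospital kit is almost certainly for human prolactin, and its antibodies don't recognise the mouse hormone. The two proteins are only about 60% identical. The standards and QCs are human too, so they work regardless, whereas nursing dams should give a strong signal.

Check the species on the insert, then order a mouse prolactin ELISA validated for serum. The existing readings can't be rescued, but leftover serum is usable if aliquoted and frozen at −80°C. First test a virgin and a nursing dam at several dilutions, such as 1:10, 1:50 and 1:250, adjusted to the kit's range. Expect up to a few tens of ng/mL in calm virgins and often hundreds in suckled dams. If the dam still reads blank, try mouse pituitary extract to distinguish an assay problem from a sampling one.

Even with the right kit, your pregnant mice may resemble virgins. Prolactin surges stop around mid-pregnancy as placental lactogens take over, and levels stay low until shortly before birth, so use the nursing dams as your positive control.

Leave dams with their pups until sampling, because prolactin falls quickly after separation. Bleed promptly at a consistent time of day, as stress and the pro-oestrous surge can both raise your virgin baseline.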